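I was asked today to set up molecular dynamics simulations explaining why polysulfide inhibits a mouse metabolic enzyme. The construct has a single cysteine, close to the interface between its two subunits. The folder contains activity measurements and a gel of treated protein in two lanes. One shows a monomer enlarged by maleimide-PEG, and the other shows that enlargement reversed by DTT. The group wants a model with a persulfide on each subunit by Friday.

Before choosing a topology, I need to know whether those chains were joined. Both lanes saw maleimide-PEG, and that step can convert an entirely sulfur-bridged dimer into monomers with removable PEG. Extra sulfur is likely either way, but I could be simulating the wrong molecule.

I'll request treated, unlabeled enzyme beside the existing conditions on a non-reducing gel, with no boiling. From its bands I'll compute dimer/(dimer + monomer). Monomer alone makes the persulfide model reasonable. Substantial dimer calls for a crosslinked model, with the bridge length marked as an assumption.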